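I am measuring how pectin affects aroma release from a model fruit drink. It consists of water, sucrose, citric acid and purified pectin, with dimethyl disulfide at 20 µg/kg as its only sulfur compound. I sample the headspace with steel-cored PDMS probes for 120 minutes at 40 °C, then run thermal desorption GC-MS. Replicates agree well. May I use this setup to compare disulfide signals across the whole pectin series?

Yes, keep your setup. Steel-cored probes become a concern when methanethiol is present, because they can miss it and may convert it into extra polysulfides. Your drink contains only the disulfide, so there is no thiol to lose or convert. For a stable sulfide, two hours with a PDMS probe is adequate and often more repeatable than pairing a thin film with a stir bar. Hold time, temperature and probe depth constant across the series. Sampler performance does vary among labs, so confirm a linear response around your working level.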